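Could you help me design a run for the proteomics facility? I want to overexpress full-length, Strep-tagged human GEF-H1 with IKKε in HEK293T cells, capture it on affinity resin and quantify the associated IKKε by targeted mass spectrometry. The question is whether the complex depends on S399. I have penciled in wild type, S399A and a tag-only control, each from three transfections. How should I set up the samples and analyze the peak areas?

Add S886A and S399A/S886A before you book the instrument. In these cells, overexpressed S399A loses IKKε binding at least partly because phosphorylation rises at the inhibitory site S886. Adding S886A brings binding back. The change arises in the cells, so mass spectrometry of your original samples would mislead you just as a blot would.

1. Transfect all four GEF-H1 constructs and the tag-only control in each replicate, with the same amount of IKKε plasmid.

2. Lyse with phosphatase inhibitors and purify the samples in parallel. Reserve part of each eluate.

3. Quantify several IKKε peptides and several GEF-H1 peptides. For the bait, avoid peptides spanning either mutated position, since those will differ between constructs.

4. Subtract the tag-only background from the IKKε signal, then divide by the bait signal.

5. Blot the reserved eluates with a phospho-S886 antibody and normalize to total bait. The two constructs carrying S886A serve as negative controls for the antibody.

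6. Express each single mutant's binding relative to wild type. Then divide the double's normalized IKKε signal by that of S886A. This is the key ratio, because S886A strengthens binding on its own and could mask a weakened contact or altered fold if wild type were your reference.

A ratio near one, together with higher phosphorylation in S399A, points to regulation. A lower ratio with binding clearly above background means that S399 is not essential but may help. If you see rescue without increased phosphorylation, suspect that S886A is compensating for a separate defect. Should your preparation show no rescue, it would not distinguish a lost contact from misfolding or another regulatory site.

Submit all five sample types together, and if the double recovers IKKε above background, conclude that the complex can form without S399.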